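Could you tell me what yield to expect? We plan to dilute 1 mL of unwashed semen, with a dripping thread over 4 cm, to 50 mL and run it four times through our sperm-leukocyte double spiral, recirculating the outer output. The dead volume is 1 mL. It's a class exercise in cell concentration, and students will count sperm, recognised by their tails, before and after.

Running dry is the usual concern, but four halvings leave about 3 mL, comfortably above your dead volume.

What made me pause is that you are diluting a stringy fluid without removing what makes it stringy. Such material can probably survive dilution and push particles out of their usual streams. With viscous semen, most leukocyte-sized particles can leave with the sperm during the first pass or two, and that may well happen here.

To spoil a result, though, the shift must affect something being measured. Sperm keep their normal position, and your students will count only cells with tails, so extra round cells can't change their answer.

Run it as planned, at the flow rate established with washed cells. Expect to recover roughly 80 to 90% of the sperm in about 3 mL, at something like ten times the concentration of the diluted input.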